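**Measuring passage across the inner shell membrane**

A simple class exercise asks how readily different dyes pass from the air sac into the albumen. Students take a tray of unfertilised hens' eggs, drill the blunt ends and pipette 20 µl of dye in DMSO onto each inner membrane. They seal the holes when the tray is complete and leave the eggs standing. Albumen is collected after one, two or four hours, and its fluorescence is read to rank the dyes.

Standing eggs after a DMSO injection is reported to be harmful when an early embryo floats beneath the air sac, which is why such eggs are sealed and laid down individually. Unfertilised eggs contain no embryo, so working by the tray is appropriate here. Leave them all standing in the same way, and time each sample from that egg's own injection. Mix the collected albumen, subtract the reading from solvent-only eggs and convert fluorescence to amount using standards prepared in albumen. Rank the dyes by the fraction of the dose recovered at each time.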